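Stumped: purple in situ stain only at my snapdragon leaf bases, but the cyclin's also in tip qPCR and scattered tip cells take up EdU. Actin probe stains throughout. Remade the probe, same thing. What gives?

Most likely the purple stain is missing sparse expression at the tip, making the domain look too short. Leaves stop dividing from tip to base, and many cyclins are expressed for only part of the cycle. The crowded base therefore stains well, while the tip has occasional positive cells with thin cytoplasm around a large vacuole. qPCR can detect those, and actin is too abundant to test that level of sensitivity.

Alternatively, the tip cells may be endoreduplicating, which incorporates EdU with little or no mitotic cyclin. Also check that all three assays used leaves of the same length, because the arrest front moves quickly.

The quickest check is to compare tip and base in your qPCR, with a no-RT control. A much lower tip level would explain the staining. If they're similar, suspect poor probe access or RNA retention at the tip, and try half and double your proteinase K time.

I wouldn't remake the probe again. Detect it with tyramide-amplified fluorescence, which may reveal cells that purple misses, quenching endogenous peroxidase first. Use sections or, for primordia up to about a millimetre, whole mounts, cleared afterwards for two days in ClearSee with 1% Calcofluor White to outline cells. Take confocal stacks from base to tip, looking for clustered dots within cells that are absent with a sense probe.

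If you're limited to purple, cut paradermal sections to sample more cells, develop for two to three days with 10% polyvinyl alcohol in the substrate, and look for single cells at high power against a sense control. Either way, include histone H4, which should give scattered cells like the EdU. If the tip stays blank, try HCR or single-molecule FISH, and look for mitotic figures with DAPI to see whether those cells divide at all.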